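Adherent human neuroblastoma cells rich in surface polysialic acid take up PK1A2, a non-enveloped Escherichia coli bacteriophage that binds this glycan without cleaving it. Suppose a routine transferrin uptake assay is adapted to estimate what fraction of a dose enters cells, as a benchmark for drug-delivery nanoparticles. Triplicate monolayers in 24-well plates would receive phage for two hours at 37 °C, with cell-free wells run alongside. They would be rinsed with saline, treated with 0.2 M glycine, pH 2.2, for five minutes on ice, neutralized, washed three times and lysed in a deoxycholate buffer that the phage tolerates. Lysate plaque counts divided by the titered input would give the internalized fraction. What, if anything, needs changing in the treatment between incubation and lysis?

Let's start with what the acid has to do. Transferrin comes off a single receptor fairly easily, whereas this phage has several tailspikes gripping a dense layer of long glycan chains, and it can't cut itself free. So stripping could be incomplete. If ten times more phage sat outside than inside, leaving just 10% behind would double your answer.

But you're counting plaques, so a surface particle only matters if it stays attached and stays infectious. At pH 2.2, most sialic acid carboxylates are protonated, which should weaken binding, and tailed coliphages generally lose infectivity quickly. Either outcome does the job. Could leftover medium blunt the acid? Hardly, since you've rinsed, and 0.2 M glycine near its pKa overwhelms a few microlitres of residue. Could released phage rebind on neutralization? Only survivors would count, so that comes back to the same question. And nothing we've been told answers it for PK1A2. We need five cold minutes of acid to defeat a protein capsid while sparing a mammalian cell, and the capsid may well be the tougher of the two. Any surface survivor ends up in the lysate, and your cell-free wells have no glycan to warn you.

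General principles get me as far as that doubt. The rest comes from limited experimental evidence on this phage: acid tends to strip it incompletely and visibly disturb the cells, whereas soluble polysialic acid takes it off without apparent harm. I can't put a number on what acid leaves, but with a large surface pool, a little is too much.

So I'd swap the glycine for competition. After two rinses in medium, give three five-minute incubations with 1 mg/mL polysialic acid in medium at 37 °C, then five PBS washes. Detach the cells with brief trypsinization, pellet them, wash twice more and lyse.

To see whether it has worked, strip some monolayers loaded at 4 °C, where phage binds without entering, and look for background counts. In each assay, also carry matched cells through without lysis and subtract their titer before dividing by the input.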